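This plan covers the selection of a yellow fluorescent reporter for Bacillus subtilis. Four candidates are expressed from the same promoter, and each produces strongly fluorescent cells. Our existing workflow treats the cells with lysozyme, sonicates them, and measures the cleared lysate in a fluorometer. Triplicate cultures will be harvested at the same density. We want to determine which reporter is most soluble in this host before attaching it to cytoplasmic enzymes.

Compare the reporters by mild detergent extraction, omitting sonication. Brightness does not exclude aggregation, and a sonicator can shift fluorescent aggregates into the cleared lysate, making a poor reporter look as good as the best.

This recommendation derives from practical experience in E. coli, where labs report mixed results, so validate it in Bacillus first. Divide cultures of mEGFP, the candidates and ideally a known aggregator between the two lysis procedures. Proceed only if mEGFP extracts fully in both, because intact cells also leave fluorescence in the pellet. Suspect aggregation in any candidate released only by sonication.

For the ranking, give matched pellets the same lysozyme treatment and 4 mL of B-PER per gram. Rock them for 15 minutes at room temperature, reserve some whole lysate, and centrifuge for 10 minutes at over 20,000 × g. Bring pellet and supernatant to equal volumes in B-PER, and take linear, background-subtracted readings. Report the supernatant's share of their summed fluorescence, checking that sum against whole lysate. Declare ties within culture-to-culture variation, and inspect both fractions by SDS-PAGE.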